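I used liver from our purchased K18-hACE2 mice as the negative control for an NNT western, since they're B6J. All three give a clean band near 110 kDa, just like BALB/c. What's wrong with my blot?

Probably nothing: your mice may really express NNT. K18-hACE2 was made on a mixed B6 and SJL background, and a B6J label on a backcrossed line doesn't guarantee the Nnt deletion. One intact allele would give a band. The other possibility is a cross-reacting antibody.

1. PCR the three livers for the intact Nnt allele and the exon 7 to 11 deletion, with BALB/c as your intact control. Finding an intact allele explains your blot.
2. Repeat the western with stock C57BL/6J liver (JAX 000664) as the negative.
3. If the band persists in confirmed homozygous mutants, switch to a knockout-validated antibody, since they can't make full-length NNT.

If your mice do carry intact Nnt, revisit any experiments that used plain B6J as their controls.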